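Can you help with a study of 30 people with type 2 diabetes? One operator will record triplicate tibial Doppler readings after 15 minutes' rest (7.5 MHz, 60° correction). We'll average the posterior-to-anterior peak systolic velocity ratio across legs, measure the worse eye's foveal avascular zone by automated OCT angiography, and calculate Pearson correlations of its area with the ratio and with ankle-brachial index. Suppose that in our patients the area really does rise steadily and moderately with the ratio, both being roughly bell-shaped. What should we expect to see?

A steady, moderate relationship between two roughly bell-shaped variables is the setting in which Pearson correlation works well. A few extreme values can distort it in 30 patients, for example if a very low anterior tibial velocity inflates one ratio. To create or erase a moderate correlation, however, such a point would have to lie far from the rest. The stated distributions make that unlikely, and it would be obvious on a scatterplot. Averaging across legs and using one eye also gives one independent pair of values per patient.

Measurement error could weaken the association. Doppler velocity is sensitive to angle at 60°, and automated foveal area varies with segmentation and eye length. These errors would need to rival the true differences between patients to hide the trend. One operator, a standard rest and triplicate readings should keep the Doppler contribution modest, so some attenuation is more likely than loss of the relationship.

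The larger limitation is sampling precision. With 30 patients, the correlation must exceed about 0.36 to reach two-sided significance at 0.05. A true correlation of 0.4 would do so roughly 60% of the time, and one of 0.5 roughly 80% of the time. An observed value of 0.45 would have a 95% confidence interval of about 0.11 to 0.70.

The expected result is an upward-sloping scatter with a moderate positive Pearson correlation, roughly 0.3 to 0.6, between foveal avascular zone area and the velocity ratio. It would reflect the real association and would more likely than not be significant, although a near miss would be unsurprising. The supposition does not determine the correlation with ankle-brachial index, which may be weak because arterial calcification in diabetes can keep that index normal or high despite disease.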